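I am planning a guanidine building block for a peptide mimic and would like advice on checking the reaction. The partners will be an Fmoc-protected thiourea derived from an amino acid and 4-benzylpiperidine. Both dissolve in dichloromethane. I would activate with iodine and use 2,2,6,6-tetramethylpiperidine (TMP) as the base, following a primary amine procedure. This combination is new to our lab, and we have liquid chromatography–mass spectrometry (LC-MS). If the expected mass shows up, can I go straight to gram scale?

Compare two bases first, because finding the expected mass won't tell you how much thiourea went elsewhere.

TMP has an NH of its own. In the iodine coupling of Fmoc-protected morpholino thymidine thiourea with morpholino uridine in dichloromethane, it forms adducts that are the major side products and reduce the yield. A large excess of N-ethylmorpholine (NEM), which has no NH, improves that yield without removing Fmoc. Your partners are different, so the result may not carry over. If it does, a gram-scale run would spend valuable thiourea on the base.

Use these amounts and times as starting points.

1. In each of two vials, dissolve 0.11 mmol of your amine in 2–4 mL of dry dichloromethane.
2. Add 0.12 mmol of iodine to each. Give one vial your procedure's usual TMP loading and the other 1–2 mmol of NEM.
3. Add 0.10 mmol of thiourea to each vial last, and stir at room temperature.
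4. Take equal samples at 15, 30 and 60 minutes, continuing if product is still increasing. Add the same amount of internal standard to each sample.
5. Run LC-MS on the crude samples, since purification would remove the side products you need to see.
6. Find the product at a neutral mass of thiourea + amine − 33.99 Da and any TMP adduct at thiourea + 107.16 Da. Check 222.07 Da below each for Fmoc loss, and allow for the added proton when reading positive ions.
7. Divide the product area by the standard's area, and compare the two vials.
8. To isolate the product, evaporate, extract with ethyl acetate, wash with aqueous thiosulfate and purify.

If both vials are poor and show no adduct, look into solubility, water and activation. If TMP gives a good yield with little adduct, scale up with it. If NEM gives clearly more product, compare 5, 10 and 20 equivalents and scale up at the loading where the yield levels off.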